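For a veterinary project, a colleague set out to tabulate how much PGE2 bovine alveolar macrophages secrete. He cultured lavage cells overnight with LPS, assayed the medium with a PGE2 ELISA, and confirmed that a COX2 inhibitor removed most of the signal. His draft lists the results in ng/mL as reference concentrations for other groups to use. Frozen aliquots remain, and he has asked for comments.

Stimulated macrophages secrete a mixture of cyclooxygenase products, and a PGE2 antibody may recognize several. These reference values could therefore be inflated. The inhibitor cannot settle this, because it suppresses the whole mixture. Remeasure the aliquots by liquid chromatography with tandem mass spectrometry, adding PGE2-d4 before extraction, resolving PGD2, and calibrating the PGE2/PGE2-d4 area ratio against standards. Experience elsewhere is mixed, so compare paired results to learn whether this kit overreads in cattle cells. Meanwhile, label the table "immunoreactive prostaglandins" and use it for relative comparisons.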